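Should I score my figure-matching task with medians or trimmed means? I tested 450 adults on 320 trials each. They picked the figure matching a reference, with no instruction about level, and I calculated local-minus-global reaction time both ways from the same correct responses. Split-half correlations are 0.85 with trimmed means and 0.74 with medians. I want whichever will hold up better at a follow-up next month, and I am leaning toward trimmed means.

**Best answer:** Go with trimmed means. Split-half rankings can reverse at retest when the candidates differ in how stable their underlying biases are. That happens when a task directing attention to one level, which retests around 0.3-0.4, competes with undirected matching, which may reach 0.7.

Your candidates summarize the same responses from one task, so they should share essentially the same stability. You also have ample trials and participants to estimate consistency well. What separates the scores is measurement noise, which split-half captures, so the higher value is the sensible guide here.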